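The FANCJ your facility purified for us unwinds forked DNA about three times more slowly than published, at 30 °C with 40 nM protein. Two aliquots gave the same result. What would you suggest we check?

I'd first check how much of the protein is active and whether the assay exactly matches the published one. A threefold difference between laboratories is fairly common, and two matching aliquots argue against a single bad thaw, though they cannot exclude a problem with the batch.

FANCJ needs its iron-sulfur cluster for unwinding and can lose it while still looking fine on a gel. Take a spectrum of the concentrated stock and look for a shoulder near 410 nm, or measure iron, expecting about four atoms per protein. Check the full-length protein concentration against BSA on a stained gel too.

Then compare the fork, particularly its 5′ loading tail and duplex length, along with salt, ATP, magnesium and capture strand. If the published assay used 37 °C, temperature could explain much of the gap. Match the mixing order too, since preincubating with ATP rather than DNA can raise a helicase's apparent rate, though this may not apply to FANCJ.

The quickest useful experiment is to measure initial rates at 20, 40, 80 and 160 nM under the published conditions, with fresh ATP and equal amounts of storage buffer. If extra protein restores the rate, a low active fraction is plausible and the batch may still serve for comparisons. If the rate levels off low, compare tags and expression hosts. If iron is low, ask us for a fresh preparation, made quickly in cold, degassed buffers with reductant.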